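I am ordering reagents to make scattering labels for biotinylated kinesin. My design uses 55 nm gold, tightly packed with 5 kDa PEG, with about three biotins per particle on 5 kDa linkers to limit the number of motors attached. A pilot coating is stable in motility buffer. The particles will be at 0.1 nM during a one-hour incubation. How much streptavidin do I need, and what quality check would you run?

Most people would take a hundredfold excess, here 10 nM, and check for aggregates. You would probably get well-dispersed labels, about nine in ten or more carrying no protein. A rare biotin on a linker no longer than its neighbours is mostly hidden, and its association constant can drop from 10⁷ to around 10²–10³ M⁻¹s⁻¹.

1. Change your order to 3 kDa background PEG and keep the 5 kDa linker. Letting the biotin protrude matters more than anything else here. Recheck stability in your buffer. If you must retain the pilot coating, begin with micromolar streptavidin.

2. Calculate from protein concentration C and time t. The filled fraction is f = 1 − exp(−kCt), where k applies inside the coating. For your original design, even k = 10³ M⁻¹s⁻¹ gives under 4% after an hour at 10 nM.

3. Drip the gold into stirred protein. This keeps bridging rare, leaving you free to choose the concentration for loading.

4. Make batches at 10, 100 and 1,000 nM, plus a reference with protruding biotin at several micromolar.

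5. Wash away free streptavidin, equalise particle concentrations, and record initial sticking rates on biotinylated glass. Subtract the rate for particles blocked with free biotin. Confirm that the reference has plateaued with protein concentration and that sticking is much slower than diffusion could deliver particles, since transport would otherwise conceal differences.

6. Convert each rate to a mean protein count, m = N × (rate/reference rate). N is the saturated loading, at most three for you. The empty share is exp(−m), so a label batch at one third of the reference rate is more than a third empty. Those particles should drift past without sticking.

These constants are inferred from a narrow range of particles, and the conversion assumes that sticking is proportional to protein count. If a batch is weak, incubate it longer. Improvement indicates slow binding, whereas no change suggests permanently hidden sites.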